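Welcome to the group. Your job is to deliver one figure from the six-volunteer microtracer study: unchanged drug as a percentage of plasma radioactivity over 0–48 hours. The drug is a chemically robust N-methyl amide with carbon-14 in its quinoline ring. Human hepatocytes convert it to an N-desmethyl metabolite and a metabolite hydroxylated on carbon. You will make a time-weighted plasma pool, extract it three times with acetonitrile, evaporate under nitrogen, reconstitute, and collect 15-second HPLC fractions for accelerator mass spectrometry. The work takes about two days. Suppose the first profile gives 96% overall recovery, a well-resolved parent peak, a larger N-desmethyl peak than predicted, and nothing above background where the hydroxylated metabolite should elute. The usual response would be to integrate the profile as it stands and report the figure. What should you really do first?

The missing metabolite and the enlarged N-desmethyl peak may have a single explanation. Hydroxylation on carbon could mean hydroxylation of the N-methyl group, giving an N-hydroxymethyl amide. Such compounds can survive long enough to be seen in a hepatocyte incubation, yet lose formaldehyde to give the N-desmethyl amide. Two days of handling, including evaporation and reconstitution, could allow that. Alternatively, the hydroxylated metabolite may simply be cleared too quickly to circulate. The profile cannot distinguish these explanations.

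What matters is whether either changes the requested figure. The label is in the quinoline ring, so any formaldehyde lost would be unlabeled, and the radioactivity would move from one metabolite peak to another. Neither the parent peak nor the total would change. Repeating the work with a gentler extraction could therefore alter the metabolite split while returning the same percentage of unchanged drug.

An error would require parent to be destroyed, regenerated, selectively lost or overlapped. Demethylation of a robust amide by acetonitrile, nitrogen or ordinary mobile phase is not credible, so the extra N-desmethyl material is unlikely to be parent degraded on the bench. A carbon-hydroxylated metabolite will not revert to parent under these conditions, and nothing points to an N-oxide or labile direct conjugate that might. The parent is well resolved. Acetonitrile precipitation can carry drug down with protein, and evaporation can leave it on the tube, but 96% overall recovery limits all such losses to about four percentage points. Solvent carbon could dilute the isotope ratio measured by accelerator mass spectrometry, but routine drying of fractions and carrier correction deal with that, and the recovery gives no sign of trouble.

Nothing needs to be done first. Integrate the profile as it stands and report unchanged drug as a percentage of plasma radioactivity over 0 to 48 hours, with the 96% recovery stated. Confidence in that figure is high, whichever explanation accounts for the missing peak.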